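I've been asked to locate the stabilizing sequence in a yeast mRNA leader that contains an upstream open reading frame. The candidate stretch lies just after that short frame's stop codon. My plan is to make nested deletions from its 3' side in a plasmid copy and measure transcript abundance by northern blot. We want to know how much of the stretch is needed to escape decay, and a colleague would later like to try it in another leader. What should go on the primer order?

Order primers that delete each neighbouring predicted stem-loop completely, and go two or three cuts beyond any inactive deletion. I would naturally quit after a few faint bands, but that gives the wrong boundary for a retroviral stability element in chicken cells. There, several successive 3' deletions lower the RNA, and removing the whole flanking hairpin brings it back. I don't know that any yeast leader does this, so my series has to be able to reveal it.

I'll blot replicates beside the complete stretch and a version lacking it. If a deeper deletion is stable, what it lacks is unnecessary here, and the shortest stable version gives my boundary. If none recovers, I'll work from the last active one and try a same-length scramble before claiming that the sequence matters. Comparing each construct with and without functional Upf1 will show whether low abundance reflects nonsense-mediated decay.

The retroviral core can also fail when relocated, even where its full-length parent works. So I'll order the deeper primers now and give my colleague the untrimmed stretch.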